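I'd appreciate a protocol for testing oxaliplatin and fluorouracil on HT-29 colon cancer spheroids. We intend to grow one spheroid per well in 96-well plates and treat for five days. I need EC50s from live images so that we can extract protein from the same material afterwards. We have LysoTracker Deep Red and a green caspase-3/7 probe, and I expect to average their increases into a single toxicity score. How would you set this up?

Keep the two channels separate, and spend one plate comparing total Deep Red fluorescence with ATP. In drug-treated LNCaP spheroids at two days and VCaP at four, that total decreases with dose and usually agrees with ATP. Averaging it with a rising caspase signal could cancel a real response. Colon cells and five-day treatments lie outside the conditions where the agreement is known to hold, so your pilot has to settle it.

1. Seed so that untreated spheroids finish below about 450 µm across. Larger ones can develop apoptotic cores without drug, which may mask the caspase response.

2. Measure ATP in spare wells on the day of dosing. Treat the rest with vehicle or a full dilution series of each drug, in replicate, for five days.

3. Stain with 20 nM Deep Red for about 8 hours, and add the caspase probe according to its instructions.

4. Image at fixed settings. Record total and mean Deep Red intensity, area, roundness and caspase signal. The total is your candidate viability measure, and the mean cannot stand in for it. Roundness helps expose disrupted spheroids whose area is inflated.

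5. Measure ATP in those same wells. Normalise ATP and total fluorescence to vehicle, overlay their curves and plot their ratio against dose for each drug. This comparison decides whether the imaging is usable.

6. Fit EC50s and compare each with the dose at which final ATP equals starting ATP. A lower EC50 points towards arrest and a higher one towards killing. Fluorescence loss alone cannot distinguish them, since the total also depends on size.

If signal per unit ATP moves with dose, measure viability another way, such as ATP on sister plates, and test for lysosomal effects or senescence, which expands lysosomes. If total signal follows ATP, take your EC50s from its decline and keep subsequent plates for protein.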